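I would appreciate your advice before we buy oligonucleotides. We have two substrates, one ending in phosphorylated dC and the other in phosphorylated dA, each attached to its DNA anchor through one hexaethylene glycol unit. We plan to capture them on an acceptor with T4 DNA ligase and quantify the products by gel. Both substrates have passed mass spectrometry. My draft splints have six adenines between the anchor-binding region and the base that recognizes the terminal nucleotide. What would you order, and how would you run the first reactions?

Order both splints with two thymidines in place of the six adenines. Although adenines mimic a helix, six stacked bases span about 29 Å. Your tether typically covers only about 19 Å, which is 0.79 times its extended length of 24.5 Å. Two bases match that distance. Any excess has to loop out, which thymidines apparently manage and adenines resist, so your draft could cost you nearly all the product. That explanation has no direct structural support, and adding three-thymidine versions will let you check the length yourself.

Combine 3.3 µM substrate with 1.25 equivalents each of splint and acceptor, then add 4 µM ligase. Keep ATP at 33 µM or less, because more strands the adenylated intermediate. Sample through six hours at 20°C and again at 20 hours, and include a mismatched splint.

On a denaturing gel, measure substrate, product and the adenylate running about one nucleotide above substrate. Persistent substrate suggests a spacer problem, while accumulating adenylate calls for lower ATP, checked pairing or more time. Calibrate the two substrates separately, since dA may ligate considerably more slowly than dC.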